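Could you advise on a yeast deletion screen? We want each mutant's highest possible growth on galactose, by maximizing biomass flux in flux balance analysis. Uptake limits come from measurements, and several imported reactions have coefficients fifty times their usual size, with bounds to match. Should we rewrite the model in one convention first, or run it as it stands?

Unrealistic uptake is what most often inflates such predictions, but yours is measured.

Mixed conventions catch my eye because they act as unintended weights whenever an objective adds different rates together. In minimization of metabolic adjustment (MOMA), your imported reactions would carry small fluxes and be cheap to alter, which could even change lethality calls. There you would need a distance in metabolite turnover, in which scaling cancels.

Your objective, though, contains just one flux. Rescaling other reactions along with their bounds permits exactly the same chemical conversions, so the greatest attainable biomass production is the same. Rewriting would gain you nothing. Run the model as it stands and read growth from the biomass optimum.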